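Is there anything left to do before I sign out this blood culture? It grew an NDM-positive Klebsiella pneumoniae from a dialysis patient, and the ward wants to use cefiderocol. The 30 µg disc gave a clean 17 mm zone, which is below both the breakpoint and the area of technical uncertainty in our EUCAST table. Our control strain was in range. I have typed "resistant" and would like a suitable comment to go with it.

**Best answer:** In NDM-producing Klebsiella, a small cefiderocol zone often belongs to a susceptible isolate, even below the area of technical uncertainty (ATU). Uptake of the drug depends on iron, and agar composition, disc brand and MICs near the breakpoint probably all contribute. An in-range control does not rule this out.

Change your entry to "pending MIC" and phone the ward. Set up microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth, or use a validated kit after checking EUCAST's warnings. Inoculate at 5 × 10⁵ CFU/mL and incubate in air at 35 ± 1°C for 18 ± 2 hours. The MIC is the first well showing a button under 1 mm or only faint haze, unless the kit specifies otherwise. Report ≤2 mg/L as susceptible and anything higher as resistant, subject to your current table.

With some materials, most zones like yours prove falsely resistant. The evidence is narrow and true resistance occurs, so do not assume either answer. Record paired zones and MICs to learn how your own discs behave.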